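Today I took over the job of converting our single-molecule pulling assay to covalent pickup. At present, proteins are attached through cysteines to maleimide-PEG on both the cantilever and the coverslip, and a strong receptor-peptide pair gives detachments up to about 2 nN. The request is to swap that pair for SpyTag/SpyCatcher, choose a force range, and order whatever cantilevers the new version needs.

My first instinct is to order stiffer levers, but a tether fails at its weakest link, and the anchors count too. Fresh maleimide-thiol adducts have a closed, relatively weak ring. Tension promotes its hydrolysis to a stronger open form. Our present handle lets go and rebinds, so the tip anchors are stretched repeatedly, and our best forces probably depend on that conditioning. Covalent pickup will take each tether to failure on its first loading.

I should therefore plan for a maximum below 2 nN and keep our cantilevers and deflection range. Support for this is limited and the mechanism is inferred, so a pilot must tell me the size of any drop.

I'll list the links at both ends, since one untreated anchor can cap everything. Then I'll run one construct with and without mild alkaline hydrolysis after conjugation, checking that it stays folded. Using only single tethers with the right fingerprint, I'll compare medians and upper percentiles at matched loading rates. If peak force matters most, I'll recommend keeping the reversible pair.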